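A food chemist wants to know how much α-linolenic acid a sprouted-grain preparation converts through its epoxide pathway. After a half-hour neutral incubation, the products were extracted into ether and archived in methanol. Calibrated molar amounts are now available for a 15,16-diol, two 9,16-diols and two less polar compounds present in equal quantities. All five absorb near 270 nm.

Equating epoxide formation with total diols would omit any epoxide that escaped water. That shortcut suits leukotriene A4, which hydrolyzes within seconds, but the 15,16-epoxytriene apparently can persist through incubation and extraction.

Let E be the moles formed and D the moles hydrolyzed to diols. The remainder, E − D, is exposed to storage methanol. Slow attack at C9, from either face, produces M moles of 9-methoxy-16-hydroxy adducts in a 1:1 ratio. If R moles remain intact and other losses are negligible, then E = D + M + R.

The estimate to use is therefore D + M, which is a lower bound if epoxide remains. Before assigning the two unknowns to M, verify by GC/MS that their silylated methyl esters have mass 410, against 468 for diols. List them as storage artifacts. D should exclude any 9,16-diols arising from double dioxygenation.

Storage time cannot supply R, because the methanolysis rate is unknown. Support for survival is also limited to one enzyme system, so check that M rises in a new methanolic portion and stays absent in dry acetonitrile.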